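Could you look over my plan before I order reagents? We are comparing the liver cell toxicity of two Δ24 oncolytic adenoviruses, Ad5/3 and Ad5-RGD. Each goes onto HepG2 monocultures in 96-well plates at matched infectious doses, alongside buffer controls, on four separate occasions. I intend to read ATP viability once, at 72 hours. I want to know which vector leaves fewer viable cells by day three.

Your single reading is suitable. Mice dosed intravenously need bleeds at about 12 and 48–72 hours, because enzymes can rise early with capsid-associated Kupffer cell death, or late with viral gene expression. Labs differ on that pattern, so pilot it if you move into animals. HepG2 monocultures, however, contain no Kupffer cells and have no circulation to clear away a passing signal. Read ATP at 72 hours, normalize to buffer wells, and compare the vectors with a paired test, treating each occasion as one replicate. Report the result as viability in culture.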